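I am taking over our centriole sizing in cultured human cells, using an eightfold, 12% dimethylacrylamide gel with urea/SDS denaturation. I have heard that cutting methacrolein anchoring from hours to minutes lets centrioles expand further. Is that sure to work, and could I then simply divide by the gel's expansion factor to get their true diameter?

Yes, it gives greater expansion. That is established for the centriole's tubulin ring under these conditions, in one human cell type at least. The peak comes with a separate 7–10 minute incubation in 0.1% methacrolein at 37 °C, and three hours leaves the ring a third smaller. I shouldn't cut further, because three minutes also loses size.

Simple division would still leave me roughly a tenth low with urea/SDS. Denaturing for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris at pH 6.8 removes that remainder. It hasn't been shown to rescue hours of anchoring, so I need both changes.

For our own line, I can confirm the scale on about 20 end-on centrioles. Their distal acetylated-tubulin diameter, divided by that gel's factor, should be near 193 nm. A miss would send me back to the denaturation and the gel recipe. I'll anchor the first coverslips for eight minutes, switch buffers and measure those rings.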